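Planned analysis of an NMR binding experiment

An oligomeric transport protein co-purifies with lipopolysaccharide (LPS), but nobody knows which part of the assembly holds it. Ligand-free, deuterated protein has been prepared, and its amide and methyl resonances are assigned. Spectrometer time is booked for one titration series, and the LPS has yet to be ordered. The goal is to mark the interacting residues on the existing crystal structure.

**Ligand.** Order smooth LPS free of protein, nucleic acid and capsule, even if only lipid A is recognised. This choice matters most. Peak movement depends on how much ligand the protein can reach, and the long O-antigen helps keep LPS dispersed in water. The smaller, more uniform rough form may leave the spectrum unchanged despite a nominal excess, and detergent may not rescue it.

**Acquisition.** Record a reference, then 0.1, 0.2, 0.5 and 0.8 mg/mL LPS in the same detergent-free buffer. Advance only while peak intensities, divided by their reference values, remain steady. Fading across a domain, possible by 0.2–0.5 mg/mL, probably reflects micelle binding and cannot locate a site.

**Mapping.** Compute √(ΔδH² + (0.14ΔδN)²) for each amide and flag values above two standard deviations, a threshold that may be just 0.02 ppm. Look for flagged amides beside perturbed methyls, including between subunits. Saturation is unlikely, and total LPS cannot supply an affinity.

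**Uncertainty.** Commercial serotypes are unproven for this mapping, so inspect the earliest points before committing the remaining time.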